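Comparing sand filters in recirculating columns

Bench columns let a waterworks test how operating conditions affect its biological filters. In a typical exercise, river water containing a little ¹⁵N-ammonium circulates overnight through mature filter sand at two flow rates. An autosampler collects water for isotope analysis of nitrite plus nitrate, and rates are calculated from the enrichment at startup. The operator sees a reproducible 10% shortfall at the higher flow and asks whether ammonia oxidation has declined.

The shortfall alone cannot settle this. Filter organisms release unlabeled ammonium into the loop, and greater release at one flow weakens the tracer enough to resemble slower oxidation. Reproducible, linear data are fully compatible with this error.

Collect ammonium at every sampling, determine its ¹⁵N fraction, F, and calculate for each column:

Oxidation = rate of ¹⁵N gain in nitrite plus nitrate / time-averaged F.

Accept a decline only if it remains afterward, or if companion columns assayed by ¹⁵NO₂⁻ isotope dilution confirm it. Without either check, report that slower oxidation and faster label dilution are indistinguishable.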